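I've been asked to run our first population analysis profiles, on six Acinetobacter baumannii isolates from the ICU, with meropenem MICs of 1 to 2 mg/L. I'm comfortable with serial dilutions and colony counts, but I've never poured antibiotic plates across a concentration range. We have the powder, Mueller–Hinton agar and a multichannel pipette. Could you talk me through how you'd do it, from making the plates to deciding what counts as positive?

I'd use doubling meropenem concentrations from 0.5 to 32 mg/L, plus drug-free agar. Make a fresh 5.12 mg/mL stock in water, correcting for potency, and filter sterilise it. Prepare dilutions at 100 times each final concentration, then add 1 mL to 99 mL of agar cooled to 50°C. Mix and pour four plates per bottle. Meropenem degrades, so refrigerate them and use within a day or two, drying the surfaces so spots don't merge.

Dilute overnight broths tenfold to 10⁻⁷ in a microplate and spot 5 µL of each dilution in triplicate. Also spread 100 µL of undiluted culture on separate plates at 8 mg/L and above, since spots miss rare cells. Run three independent cultures, with Pseudomonas aeruginosa ATCC 27853 as a control. Incubate at 35°C and count at 24 and 48 hours.

Divide CFU/mL at each concentration by the drug-free count. A common definition of heteroresistance is a frequency of at least 10⁻⁷ at eight or more times the highest concentration that leaves the main population unaffected. Some studies use multiples of the MIC, so fix your definition beforehand.

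Restreak survivors on the same concentration, because dense inocula can give false growth. Freeze confirmed ones and measure their MICs immediately and after about a week of daily drug-free passage to check stability.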